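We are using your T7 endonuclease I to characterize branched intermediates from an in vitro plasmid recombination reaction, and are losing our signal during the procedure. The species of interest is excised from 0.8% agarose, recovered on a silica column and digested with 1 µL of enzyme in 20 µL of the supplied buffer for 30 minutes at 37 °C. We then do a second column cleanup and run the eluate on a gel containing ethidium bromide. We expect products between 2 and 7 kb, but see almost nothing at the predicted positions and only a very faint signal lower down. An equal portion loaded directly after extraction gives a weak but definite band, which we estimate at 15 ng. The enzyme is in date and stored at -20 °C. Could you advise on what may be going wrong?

Most likely, too little DNA is reaching the gel. If the second column recovers half to three quarters of your 15 ng, dividing that among several products leaves each near ethidium's detection limit. Skip that cleanup: stop with 20 mM EDTA and 0.1% SDS, load everything in a narrow well, and post-stain with SYBR Gold. If possible, pool material to reach 100 ng.

Overdigestion may contribute and would explain the faint lower signal. One microlitre is typically 10 units, enough for about 200 ng, and excess enzyme attacks ordinary duplex DNA. Try 0.1, 0.3 and 1 unit for 10 minutes. Excise under blue light too, since the enzyme can cut damaged or nicked DNA.

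To distinguish these, run equal portions as untreated DNA, a mock digest with cleanup, and your usual digest loaded directly. A weaker mock indicates column loss, while smearing or loss in the direct digest indicates overdigestion. If the lower signal becomes discrete bands, compare their sizes with the distances from the junction to the DNA ends. Junctions made at inverted repeats by hyperactive TelA telomere resolvase mutants can yield mainly single arms, as if all four strands were cut, though other systems may not.

If the untreated band no longer migrates at its original position, the junction may be dissociating by branch migration during warm gel extraction. In that case, or if recovery stays poor, digest the deproteinized recombination mixture without isolating the band. Look for loss of the branched species and appearance of products, alongside undigested and no-recombinase controls.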